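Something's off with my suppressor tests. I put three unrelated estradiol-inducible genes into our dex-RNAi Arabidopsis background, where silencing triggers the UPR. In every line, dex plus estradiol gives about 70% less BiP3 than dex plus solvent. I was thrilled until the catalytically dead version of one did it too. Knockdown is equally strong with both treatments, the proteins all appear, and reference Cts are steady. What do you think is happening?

Most likely, estradiol itself is lowering BiP3. In Arabidopsis it can dampen UPR markers even without an estradiol-inducible construct, while knockdown stays intact. Three unrelated proteins and a dead enzyme giving the same drop point to something they share, and your solvent control lacks both the hormone and active XVE (presumably your activator).

Estradiol may not do this with every UPR trigger, so treat the parental RNAi line with dex, with and without estradiol, alongside one suppressor line. If BiP3 falls similarly in the parent, estradiol itself is responsible, so titrate from about 0.1 to 5 µM and shorten the exposure, looking for conditions that induce protein without the effect. If the parent is unaffected, test XVE driving GFP or GUS in the same background. A drop there implicates XVE activity or the burden of overexpression, and calls for weaker induction. If you can't separate the effects, express the candidates from the UBQ10 promoter.

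In the same samples, measure spliced bZIP60 and another target such as ERdj3A to see whether the whole UPR falls or only BiP3. Substituting tunicamycin for dex, at about 5 µg/ml for a few hours, will show whether the effect is independent of your RNAi.

I wouldn't call any of them suppressors yet. A real one should give a larger drop than the parent or GFP control (test the genotype × estradiol interaction in a two-way ANOVA on ΔCt) and ideally relieve the growth phenotype, if there is one.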